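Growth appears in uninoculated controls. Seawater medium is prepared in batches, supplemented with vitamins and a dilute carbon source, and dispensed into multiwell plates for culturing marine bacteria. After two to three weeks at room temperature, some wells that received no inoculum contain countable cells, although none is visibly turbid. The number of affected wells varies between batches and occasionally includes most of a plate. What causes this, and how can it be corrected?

The likeliest cause is that cells survive preparation of the medium. A 0.2 µm filter does not sterilise seawater: often around a tenth of coastal bacteria and archaea are small or slender enough to pass, and some can then grow to 100,000 to a million cells per mL without turbidity. Medium that was only 0.2 µm filtered will have cells in every well from the start, so scattered positives with otherwise empty wells suggest rare survivors of a stricter treatment, or later contamination. Just one viable cell per mL would seed most 1 mL wells, so small differences between batches have large effects.

The causes and corrections, in order of likelihood, are:

1. The seawater is not sterile. Filter it through 0.1 µm and autoclave it in acid-washed polycarbonate bottles. Once it is cool, sparge with sterile-filtered CO2 and then air to restore the bicarbonate buffer, checking that the pH returns to about 8.
2. A supplement is contaminated. Remake the vitamin and carbon stocks, filter them through 0.1 µm, and freeze single-use aliquots.
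3. Cells enter during dispensing or sampling. Suspect this if positives cluster along edges, in particular rows or beside inoculated wells. Use a laminar flow hood, fresh reservoirs and filter tips, fill controls first, and keep condensation off the lids.
4. The counts are precipitate or stain background. Examine a positive well by epifluorescence microscopy and transfer some into autoclaved medium, where real cells should regrow.

To separate these in one run, incubate seawater alone, seawater with each supplement, and complete medium, both in closed sterile tubes and in plates. Count at the start and after three weeks. Growth in tubes of plain seawater implicates sterilisation, growth only with a supplement points to that stock, and growth only in plates indicates handling. Sequencing 16S from a few wells also helps, since marine taxa suggest filter passage and skin or reagent taxa suggest laboratory contamination.

If autoclaved seawater precipitates or inhibits the target organisms, use a defined artificial seawater medium or two successive 0.1 µm filtrations, although a few cells can pass even these. Test each batch for three weeks before committing valuable samples, and treat isolates from affected batches as unverified until identified.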